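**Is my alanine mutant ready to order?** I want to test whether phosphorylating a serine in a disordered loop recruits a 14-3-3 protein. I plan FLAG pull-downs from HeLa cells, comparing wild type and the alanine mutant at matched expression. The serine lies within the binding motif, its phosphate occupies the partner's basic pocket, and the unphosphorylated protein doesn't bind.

**Best answer:** Editing inside a binding site invites the question of whether one change removes two things. Depleting the trafficking protein Sec22b, for instance, can also strip immune cells of certain endosomes, so its intended route may get undue credit.

The equivalent trouble here would need binding that exists without phosphate. DYNLL1 binds that way, and replacing a phosphosite even five residues before its anchor weakens its hold, probably directly.

Your partner recognises the phosphate itself, so there is no separate binding to damage. Removing that contact is exactly your experiment. Order the mutant, run the pull-downs as planned, and read lost binding as support for recruitment by phosphorylation.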